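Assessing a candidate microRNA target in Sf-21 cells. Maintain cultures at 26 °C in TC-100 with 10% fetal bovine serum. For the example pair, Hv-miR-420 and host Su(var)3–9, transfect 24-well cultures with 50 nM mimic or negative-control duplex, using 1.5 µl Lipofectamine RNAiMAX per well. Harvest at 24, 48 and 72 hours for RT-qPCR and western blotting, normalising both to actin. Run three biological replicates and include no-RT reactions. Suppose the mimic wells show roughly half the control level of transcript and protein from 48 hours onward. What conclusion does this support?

Both assays measure Su(var)3–9 abundance relative to actin, so anything lowering that ratio could resemble targeting. Lipid delivery of a duplex could do so by stressing cells or occupying the small-RNA machinery. However, the negative control receives the same lipid and RNA dose. If the mimic had no sequence-specific activity, both groups would shift together and their ratio would remain near one. Delivery therefore does not explain a twofold difference.

A change in actin could also mislead, but actin would need to double at both the RNA and protein levels in mimic wells alone. That is unlikely, and would be apparent in the raw Cq values and bands at equal loading.

The remaining question is directness. By 48 hours, the mimic could have acted through another gene that regulates Su(var)3–9. This limits the mechanistic claim without undermining the observed reduction.

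The result supports the conclusion that the Hv-miR-420 mimic lowers Su(var)3–9 transcript and protein by about half in Sf-21 cells, in a sequence-dependent manner, as expected of a real target. Establishing direct binding would additionally require a reporter carrying the predicted site, with repression lost when that site is mutated.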